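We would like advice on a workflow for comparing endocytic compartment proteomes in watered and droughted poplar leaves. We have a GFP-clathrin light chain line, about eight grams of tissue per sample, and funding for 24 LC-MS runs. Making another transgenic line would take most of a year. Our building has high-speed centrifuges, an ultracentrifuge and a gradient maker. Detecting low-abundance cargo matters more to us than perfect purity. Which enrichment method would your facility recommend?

I'd recommend differential centrifugation followed by detergent-free anti-GFP capture from your existing line. Eight grams should suit this, whereas multistep gradients would lose scarce cargo. It samples clathrin-coated membranes, including those from the TGN, and largely misses late endosomes.

Homogenise fresh leaves cold in 30 ml of 100 mM MES, pH 6.5, 0.3 M sucrose, 1 mM EGTA and 0.5 mM MgCl2 with protease inhibitors. Add 2% PVPP, 5 mM ascorbate and 2 mM DTT against poplar phenolics. Filter, clear at 1,000 and 10,000 g, then pellet at 100,000 g for an hour to remove free GFP-clathrin. Resuspend gently, bind to 50 µl magnetic beads for an hour, wash three times, and elute in SDS for SP3 digestion and DIA acquisition.

Avoid clearing at 30,000 g, since larger clathrin-bearing compartments can pellet there and may hold much of the cargo. That's uncertain in poplar, so if you can blot a known cargo, compare pull-downs from sequential 30,000 and 100,000 g pellets before favouring either.

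Spend ten runs on five biological replicates per condition, six on three wild-type pull-downs per condition, and six on three input membrane samples per condition, which distinguish recruitment from overall abundance. Use the remaining two first as a pilot, including droughted leaves because they extract differently. Harvest at the same time of day and check clathrin recovery by blot, since equal fresh weights will not mean equal protein.

If capture is poor, or later endosomes matter, use a single sucrose step gradient and pool the marker-positive fractions, accepting more background for broader coverage.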